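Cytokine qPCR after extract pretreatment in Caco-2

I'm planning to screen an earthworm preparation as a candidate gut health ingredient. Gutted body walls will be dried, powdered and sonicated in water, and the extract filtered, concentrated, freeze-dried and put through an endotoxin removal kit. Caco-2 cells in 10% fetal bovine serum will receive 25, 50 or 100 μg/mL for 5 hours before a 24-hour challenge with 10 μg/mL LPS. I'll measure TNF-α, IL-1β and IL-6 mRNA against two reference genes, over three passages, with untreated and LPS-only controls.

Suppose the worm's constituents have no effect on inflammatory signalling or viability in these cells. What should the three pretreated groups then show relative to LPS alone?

With the worm's own constituents inactive, any difference would have to come from something else carried through the preparation. Gutting removes most of the bacterial load, and filtration removes debris, but endotoxin from the body surface can survive drying, enter the water extract and be concentrated with it. The removal kit should then take out most, though not all, of it.

That residue could either add to the stimulus or induce tolerance during the five-hour pretreatment. As a rough, generous estimate, endotoxin at 0.01% of extract mass would supply 10 ng/mL at the top dose, a thousandth of the challenge. Caco-2 cells express little TLR4 and MD-2 and respond weakly to LPS, so such a trace is unlikely to produce appreciable stimulation or tolerance.

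The kit could also contribute material. If it uses immobilized polymyxin B, leached ligand could follow the extract into the wells and neutralize the challenge, mimicking protection. However, neutralizing much of 10 μg/mL LPS would take polymyxin on the order of micrograms per millilitre, roughly a percent or more of the extract's mass. That is far beyond the trace leakage expected from a properly washed resin.

At harvest, the medium and extract are left behind as the RNA is purified. With viability unchanged, each group supplies a comparable cell population, and the reference genes account for differences in RNA input.

All three pretreated groups should therefore show essentially the same TNF-α, IL-1β and IL-6 mRNA levels as LPS alone, about onefold relative to that control, with no dose trend. Induction over untreated cells may be modest in Caco-2 at 24 hours, so the LPS-only group needs to show a clear rise for this flat result to count as evidence against anti-inflammatory activity.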